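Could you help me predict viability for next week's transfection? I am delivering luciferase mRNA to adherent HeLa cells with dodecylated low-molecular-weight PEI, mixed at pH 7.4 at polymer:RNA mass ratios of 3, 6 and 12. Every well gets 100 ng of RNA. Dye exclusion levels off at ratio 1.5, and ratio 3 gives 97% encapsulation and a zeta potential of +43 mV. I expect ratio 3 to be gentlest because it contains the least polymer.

Measure diameters after your usual complexation time before predicting that order. Keeping particles dispersed can take more polymer than binding RNA does, so ratio 3 could aggregate despite its encapsulation and charge. If it is micron-sized while the others are small, it may be both the brightest and the most toxic, probably because aggregates settle onto cells. In that case, remake it at pH 5.4 with identical amounts, including buffer-only and polymer-only controls. Smaller particles and recovered viability would implicate aggregation. For routine use, try 6 or 12 first, since acidic mixing can weaken delivery.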